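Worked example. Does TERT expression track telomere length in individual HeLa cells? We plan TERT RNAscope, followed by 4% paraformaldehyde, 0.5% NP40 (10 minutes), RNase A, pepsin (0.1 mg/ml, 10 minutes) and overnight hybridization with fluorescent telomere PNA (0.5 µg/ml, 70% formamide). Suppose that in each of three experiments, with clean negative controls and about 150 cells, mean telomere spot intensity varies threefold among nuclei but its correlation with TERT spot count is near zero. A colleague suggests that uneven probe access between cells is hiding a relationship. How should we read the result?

Let's write spot brightness as telomere length multiplied by probe access. Fixation and deposits left by RNAscope could make access vary, so how much variation would we need? If it is independent noise contributing half the brightness variance, a true correlation of 0.5 falls only to about 0.35. To push it down to 0.1, noise must supply about 96% of the variance. With 150 cells, our sampling error is roughly 0.08 per experiment, so we would readily see 0.35.

Access would therefore have to explain nearly the whole threefold spread, or happen to oppose TERT expression just enough to cancel a relationship three times. We have detergent, pepsin, a small uncharged probe and overnight hybridization in 70% formamide, all favouring penetration and saturation. Some unevenness is plausible, but that much is unlikely. A centromeric PNA probe could measure it if needed.

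We should also ask what TERT counts represent. They are a snapshot of a scarce, fluctuating transcript, some of it spliced into inactive forms, whereas telomere length reflects gains and losses over many divisions. That limits what we can say about long-term telomerase activity, and it makes a weak correlation biologically unsurprising.

We should read the result as showing no appreciable relationship between current TERT transcript count and mean telomere length, as estimated by FISH, in these HeLa cells. Uneven access is unlikely to be hiding a strong one. A weak association remains possible, and the result is fully compatible with TERT maintaining telomeres.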